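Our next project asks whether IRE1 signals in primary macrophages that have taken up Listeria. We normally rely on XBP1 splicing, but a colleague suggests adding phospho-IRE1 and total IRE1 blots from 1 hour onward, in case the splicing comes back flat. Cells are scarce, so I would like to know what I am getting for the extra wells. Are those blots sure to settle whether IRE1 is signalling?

No. They can catch a response that splicing misses, but phosphorylation alone proves neither RNA cleavage nor downstream signalling.

They are still worth the wells, because without them flat splicing would leave IRE1's status undetermined. In Salmonella-infected epithelial cells, IRE1 can be phosphorylated and signal to JNK with no increase in spliced XBP1. Even there, laboratories get different results, so treat this as a risk to check in your macrophages.

Take RNA and protein from infected and mock cells at about 1, 4, 8 and 20 hours, in three independent experiments. Include tunicamycin, starting with 2 µg/ml for 6 hours, and confirm that both assays respond. Score splicing and phospho/total IRE1 separately.

Should both rise, you can keep using splicing under those conditions. Should neither rise, report no detectable activation. If phosphorylation rises alone, knock down IRE1 to confirm the band's identity and see whether an output such as phospho-JNK falls too. In that case, claim signalling only for an output that proves to depend on IRE1.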